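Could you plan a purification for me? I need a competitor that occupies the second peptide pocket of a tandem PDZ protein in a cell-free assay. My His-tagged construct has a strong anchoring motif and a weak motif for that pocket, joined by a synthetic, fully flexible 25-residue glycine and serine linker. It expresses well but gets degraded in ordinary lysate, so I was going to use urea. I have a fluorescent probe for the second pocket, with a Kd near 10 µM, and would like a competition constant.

Urea is a good choice. It causes trouble when a seemingly disordered stretch contains local structure that positions two motifs and fails to re-form, leaving the anchor bound and the weak pocket mostly empty. Your motifs are joined by a fully flexible synthetic tether, so there is no such arrangement to lose. Denaturing lysis will also suppress much of your proteolysis.

1. Resuspend the cells in fresh 8 M urea, 100 mM sodium phosphate and 10 mM Tris at pH 8. Mix for 30 to 60 minutes at room temperature, then spin out the debris. Do not heat the solution, because that promotes carbamylation.

2. Bind the supernatant to nickel resin. Wash with the same buffer at pH 6.3, elute at pH 4.5, and neutralize the fractions.

3. Pool the clean fractions and dialyse into assay buffer with several changes, using a membrane that retains your small construct. Spin again and freeze in aliquots.

4. Confirm the intact mass, given the degradation you have seen. Measure concentration by a method suited to the construct, as it may barely absorb at 280 nm.

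5. Titrate your current batch of PDZ protein into the probe to establish its Kd and the signals for free and fully bound probe.

6. Mix 1 µM probe with 4 µM PDZ protein, add a dilution series of competitor, and read polarization once it is steady. Convert the readings to bound probe, B.

7. With P, L and C as total PDZ protein, probe and competitor, calculate free protein as R = Kd × B/(L − B) and bound competitor as X = P − B − R. The competition constant is Kc = R × (C − X)/X, which you should fit across the whole titration.

You can report that value as a property of your construct, with no need for a native batch to compare it against.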